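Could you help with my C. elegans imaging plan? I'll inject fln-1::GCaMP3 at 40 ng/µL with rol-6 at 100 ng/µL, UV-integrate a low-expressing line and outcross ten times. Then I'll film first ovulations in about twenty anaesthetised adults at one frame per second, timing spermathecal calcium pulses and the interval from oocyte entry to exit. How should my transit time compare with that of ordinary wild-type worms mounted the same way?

My first thought is that GCaMP3 binds the calcium that drives spermathecal contraction, so it could slow the transit being timed. As a rough estimate, a dim line might contain 1–10 µM indicator, giving 4–40 µM binding sites. That exceeds free calcium, at roughly 0.1–1 µM, but the fair comparison is with native buffers, which typically bind tens to a hundred or so ions for each free one, and with stores that keep releasing calcium and refilling. The indicator might therefore round off individual pulses. To delay exit appreciably, it would have to hold calcium below the contraction threshold through repeated pulses over minutes, which seems unlikely at low expression.

I also wonder whether its calmodulin portion could compete with native calmodulin signalling. However, it is tethered to its own M13 binding peptide, which favours internal binding, so interference is mainly a concern in very bright lines. Choosing a low expresser addresses both mechanisms.

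Then I consider anaesthesia, since ovulation can slow during long immobilisation. A first transit takes only minutes, and identically mounted wild types share the exposure. One frame per second gives hundreds of frames per transit and adequately samples pulses lasting several seconds or more.

I would expect your transit time to be about the same as wild type, roughly a few minutes from entry to exit, with any reporter effect probably smaller than the variation between animals. I would proceed as planned, scoring the same entry and exit landmarks in both strains.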